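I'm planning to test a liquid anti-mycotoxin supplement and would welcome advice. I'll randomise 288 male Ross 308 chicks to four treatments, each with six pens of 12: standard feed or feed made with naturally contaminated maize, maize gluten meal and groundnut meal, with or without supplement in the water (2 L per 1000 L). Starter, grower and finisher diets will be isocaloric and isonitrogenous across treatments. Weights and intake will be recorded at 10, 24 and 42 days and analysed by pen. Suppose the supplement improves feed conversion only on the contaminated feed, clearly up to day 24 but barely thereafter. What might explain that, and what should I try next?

If this trial misled you, the likeliest unseen step would be the change of diet. Matching energy and protein doesn't hold toxin exposure constant. Finisher feed needs less protein, so it may contain less groundnut and gluten meal, and the benefit could fade because the challenge does. That would take a substantial fall, though, and extra contaminated maize may partly offset it.

Mould-damaged ingredients could also differ nutritionally, but your matching limits this, and supplemented and unsupplemented birds eat the same contaminated feed. It is a poor explanation for the benefit. Nor should the birds outgrow the dose, since they drink roughly 1.8 L per kilogram of feed throughout, giving about 3.6 mL of supplement per kilogram eaten.

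My leading explanation is that the supplement offsets toxin damage while the birds are young and most susceptible, leaving less to correct as they mature. Check the unsupplemented groups over days 24 to 42 alone, and assay retained samples of every diet for multiple mycotoxins. If the contamination penalty fades despite steady concentrations, age is the likely reason, and I'd next compare withdrawal at day 24 with continuous dosing. If concentrations fell, repeat with constant exposure. If the penalty persists, test a higher finisher dose.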